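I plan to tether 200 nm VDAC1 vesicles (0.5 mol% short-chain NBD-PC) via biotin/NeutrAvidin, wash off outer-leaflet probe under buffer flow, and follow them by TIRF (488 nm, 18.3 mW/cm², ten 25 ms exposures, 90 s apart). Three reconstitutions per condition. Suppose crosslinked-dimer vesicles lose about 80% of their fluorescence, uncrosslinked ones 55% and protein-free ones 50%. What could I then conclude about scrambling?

I start with where probe-extraction assays come from: sealed liposomes, in which inner-leaflet lipid can only escape by crossing the bilayer. Outer probe washes away, leaving about half, and any further loss reports scrambling. The protein-free 50% fits that well. But VDAC1 forms a pore roughly 2.5 to 3 nm wide, so I have to ask whether these vesicles are sealed enough.

A lipid soluble enough to wash off could also desorb into the lumen and leave through the channel without flipping. To explain the result, that route would have to remove about 60% of the inner probe in 13.5 minutes. Yet the probe strongly prefers membrane, so very little is free in the lumen at any moment. More decisively, uncrosslinked VDAC1 also forms pores, and those vesicles lose only five extra percentage points. With comparable protein incorporation, crosslinking would have to increase pore escape at least sixfold. I see little reason for joining already open barrels to do that, although I would confirm similar protein loading.

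The method also assumes that dimming means probe has left, and NBD does bleach. However, ten exposures total just 0.25 seconds, or about 4.6 mJ/cm², which is a tiny dose. The protein-free vesicles receive the same light and flow and lose only the expected half, so bleaching cannot plausibly supply another 30 points.

I would therefore conclude that crosslinked VDAC1 dimers promote scrambling of NBD-PC, while uncrosslinked protein has little activity over this period. About 60% of the normally protected probe becomes extractable with dimers, against about 10% without crosslinking, and the latter may be indistinguishable from background. The 80% average could reflect roughly 60% of vesicles emptying completely or more of them emptying partly, which the individual traces should distinguish. I would not convert the endpoints into a fold change in scrambling rate, because active vesicles may empty as fast as washing allows.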